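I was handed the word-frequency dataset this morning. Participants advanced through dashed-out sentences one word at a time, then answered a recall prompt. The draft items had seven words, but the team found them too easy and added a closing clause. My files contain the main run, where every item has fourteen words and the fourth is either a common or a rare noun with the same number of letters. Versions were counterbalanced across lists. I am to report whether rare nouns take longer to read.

The added clause makes me stop and check what is being compared with what. In a moving window, extending a sentence can take something like a quarter off the time spent on unchanged words, even early ones, and even with recall tested throughout. If the common nouns came from the seven-word drafts and the rare nouns from the extended items, that speedup could bury the frequency cost.

But all my observations come from fourteen-word sentences. Even the dashes look the same across versions, since the nouns have equal letter counts. Whatever the clause did to the general pace, both conditions have it. Length is not a confound, and I need no further control group.

I'll run the ordinary analysis on the noun: log(RT) ~ frequency + (1 | participant) + (1 | item), with frequency slopes if the data support them. Coding common as −0.5 and rare as +0.5, I'll turn the coefficient b into a percentage using 100 × (exp(b) − 1). That goes in the report as the frequency effect, with its confidence interval.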